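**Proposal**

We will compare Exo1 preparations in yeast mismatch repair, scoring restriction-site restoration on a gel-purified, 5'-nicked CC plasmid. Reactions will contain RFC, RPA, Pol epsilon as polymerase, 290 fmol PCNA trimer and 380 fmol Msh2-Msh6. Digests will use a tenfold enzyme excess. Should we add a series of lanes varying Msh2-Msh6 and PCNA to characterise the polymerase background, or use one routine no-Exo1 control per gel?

**Review**

Incomplete digestion is the usual concern, but the enzyme excess covers that. More interesting is that a repair protein and a polymerase share a fixed amount of PCNA. Where partners are shared, adding one user can depress another's output and make a background shift between tubes.

That happens with abundant Pol delta, whose strand displacement gives a slow, flap-bearing fragment. A slight excess of Msh2-Msh6 over PCNA nearly abolishes this product, probably by competition and without needing mispair binding. Yield recovers with Exo1 or Rad27.

Such a dip requires displacement product to begin with. You are using Pol epsilon, which doesn't displace strands in this assay, so the extra series would have no background to characterise. Take the second option. Keep the stated amounts, run one no-Exo1 control per gel, and compare the preparations by their yield of normal-sized fragments.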